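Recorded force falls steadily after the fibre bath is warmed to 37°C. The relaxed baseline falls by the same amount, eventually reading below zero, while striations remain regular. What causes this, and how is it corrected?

This is almost certainly thermal drift of the force transducer's zero. A fibre cannot produce sustained negative tension, and an equal fall in relaxed and active readings means that developed force is unchanged. Heat reaches the sensor along its arm or in air rising from the bath. You can confirm it by warming the bath with the hook immersed and no fibre attached.

Let the rig equilibrate at 37°C, with the electronics on, until the baseline is flat, often 30 to 60 minutes. If you need rapid temperature changes, shield the sensor from the bath, use a poorly conducting connector such as glass, or hold the housing at constant temperature. Drift that never settles suggests condensation on the arm or evaporation changing the meniscus, so cover the bath and keep its level constant.

Record a true zero before and after each contraction by briefly slackening the fibre, and check the calibration at working temperature, since sensitivity can shift as well.

Your existing records should be usable, provided the signal stayed within the amplifier's range. Interpolate the relaxed baseline across each contraction and subtract it to obtain active force. Apply any rundown criterion after that correction, so that you don't reject healthy fibres.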